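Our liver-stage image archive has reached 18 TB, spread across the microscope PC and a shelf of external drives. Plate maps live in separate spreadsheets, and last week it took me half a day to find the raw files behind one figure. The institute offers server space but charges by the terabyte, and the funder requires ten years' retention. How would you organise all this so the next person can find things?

I'd put one master copy on institute storage, organised by plate ID, with a single searchable index. Ask about a cold or tape tier, which is usually much cheaper and suits old raw images.

1. Back up anything that exists only once, starting with the microscope PC. Then inventory the drives and use checksums to find duplicates.
2. Give each plate a permanent ID, such as 2025-014-P03, and a folder holding raw images, plate map, results and analysis settings. Leave the original filenames alone, since imaging software often depends on them.
3. Save plate maps as CSV files in one format, with a row per well giving compound, batch, concentration and control type.
4. Keep one index row per plate, with date, operator, parasite batch, hepatocyte lot, QC outcome, location and retention date.
5. Store a source list with every figure, naming its plates, wells and script.
6. Compress losslessly and discard regenerable intermediates. Keep active work, the index and thumbnails online, and archive the rest with a second copy elsewhere.

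If there's no affordable cold tier, compare cloud archive storage, including retrieval fees. Published datasets can go to the BioImage Archive for free, if your funder accepts that.

Start with new plates and those behind papers, and verify checksums before wiping anything. Finally, write a one-page README and ask a colleague to trace last week's figure using only that.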